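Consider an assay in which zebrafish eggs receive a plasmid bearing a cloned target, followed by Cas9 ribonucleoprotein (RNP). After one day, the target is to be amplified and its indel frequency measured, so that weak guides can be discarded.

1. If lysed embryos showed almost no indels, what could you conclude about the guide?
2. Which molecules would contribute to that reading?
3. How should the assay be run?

1. Whole-embryo lysate underreports plasmid editing in zebrafish, so you could not call the guide weak. The support for this is experience at the bench, with no documented comparison behind it.
2. Edited and unedited plasmids both amplify. Indels form mainly in nuclei, and untouched cytoplasmic copies probably outweigh the edited ones.
3. Start with 3 fmol of RNP and 10 pg of plasmid. Homogenize the embryos cold at 24 hours, spin the nuclei twice through a 1 M sucrose cushion, and decide which guides to discard from the nuclear DNA.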